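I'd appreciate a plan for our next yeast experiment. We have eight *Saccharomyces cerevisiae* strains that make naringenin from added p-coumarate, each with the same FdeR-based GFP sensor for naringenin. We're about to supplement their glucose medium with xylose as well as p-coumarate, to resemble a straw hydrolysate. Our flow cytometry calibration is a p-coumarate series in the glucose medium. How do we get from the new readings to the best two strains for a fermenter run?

Before ranking anything, find out whether your calibration survives the addition of xylose. In whole-cell sensors, a co-substrate can change the response to a precursor even when it produces no signal on its own. A xylose-only well would miss that. I can't say whether it occurs in your yeast, but one small experiment will tell you.

1. Fix the assay conditions. Use your normal yeast medium and temperature, and keep the starting density, incubation time and cytometer settings constant. Record fluorescence per cell and final culture density.
2. Titrate p-coumarate and xylose separately, from zero through your intended concentrations. Select a p-coumarate dose that gives a clear signal below the sensor's ceiling without hindering growth. A saturated sensor would conceal an increase.
3. Split one starter culture into four replicated treatments: base medium, p-coumarate, xylose, and the two together. This step matters most, because only the combined treatment can show an interaction. Include each strain whose readings you intend to convert.
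4. Work out E = (F_together − F_xylose)/(F_coumarate − F_base), with F as per-cell fluorescence. This compares the signal that p-coumarate adds in the presence of xylose with the signal it adds in its absence.
5. If xylose alone matches the base medium and E lies within replicate scatter of 1, your present calibration is usable at those doses.
6. If either condition fails, try first to rebuild the p-coumarate series with xylose at its working concentration. Calibrate that way too if you have no time for the test.
7. Screen all eight strains on the mixed feed and carry the brighter ones forward.

A stronger signal on a mixed feed does not guarantee a higher titer. Quantify naringenin in the shortlisted cultures by HPLC or LC-MS, and put the two highest producers into the fermenter.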